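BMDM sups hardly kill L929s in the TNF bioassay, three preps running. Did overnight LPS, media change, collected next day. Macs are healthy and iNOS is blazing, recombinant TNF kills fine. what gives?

You're most likely throwing the TNF out with the media change. It peaks within about 4 to 8 hours of LPS, and after a night of stimulation the macs are tolerant and make little more. iNOS comes up later and persists, so that fits.

Give fresh BMDMs 10 to 100 ng/mL LPS and collect at 4 to 6 hours with no change. Titrate that beside your old sups with about 1 µg/mL actinomycin D, including LPS-only medium and an anti-TNF control for specificity. If you need to limit LPS carryover, pulse for an hour, wash and collect 5 hours later.

If early sups still don't kill, run a TNF ELISA. Low TNF calls for fresh LPS or more cells per mL, while plenty suggests lost activity, so test the sups unfrozen.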